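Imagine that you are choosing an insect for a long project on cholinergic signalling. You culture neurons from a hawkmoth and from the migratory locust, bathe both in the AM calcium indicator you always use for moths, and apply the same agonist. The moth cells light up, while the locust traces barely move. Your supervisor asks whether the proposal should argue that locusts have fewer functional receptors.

Before you write that, ask whether those cells could have shown you a response. Locust neurons in culture quickly pack several common AM dyes into compartments and pump them out, so identical loading can manufacture a species difference. That observation comes from one laboratory, so check it yourself. Reload new cultures, starting with Cal-520 AM at 8 µM for 90 minutes at 30 °C. Then add 5 µM calcimycin, an ionophore that bypasses receptors. If the response is feeble, suspect your dye. Compare the insects only after the same indicator passes in both.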